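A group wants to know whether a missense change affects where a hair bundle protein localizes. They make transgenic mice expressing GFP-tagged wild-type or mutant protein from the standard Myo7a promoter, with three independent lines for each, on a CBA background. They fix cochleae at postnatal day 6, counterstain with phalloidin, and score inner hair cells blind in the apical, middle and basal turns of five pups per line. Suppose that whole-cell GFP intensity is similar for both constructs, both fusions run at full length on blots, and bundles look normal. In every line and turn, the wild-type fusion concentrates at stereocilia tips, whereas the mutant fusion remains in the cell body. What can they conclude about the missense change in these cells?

The two fusions end up in different places, so the question is whether anything other than the amino acid change could have separated them. With transgenic mice, the first candidate is the insertion itself, since each line has its own integration site and copy number. But you have three independent lines per construct, and it would be a remarkable coincidence for six insertions to sort perfectly by construct. The promoter and strain background are also shared.

Abundance could matter, because excess protein can swamp a transport system and scarce protein can be invisible at the tips. Similar whole-cell GFP intensity argues against both. Cleavage could leave free GFP in the cell body and mimic mislocalization, but both fusions run at full length. The tag is common to both and evidently allows the wild-type protein to reach the tips.

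The cells themselves might differ, particularly at postnatal day 6, when bundles are still maturing along a gradient from base to apex. A modest developmental lag should give a result that varies by turn, though, and yours holds throughout. The bundles look normal, so the mutant protein has a destination available, and blind scoring makes observer expectation an unlikely explanation.

Endogenous protein is presumably present in both sets of mice. It might outcompete a weakened mutant for transport or binding sites, but that would still reflect a defect caused by the substitution. It only limits what you can predict for an animal carrying the mutant alone.

I would conclude, with high confidence, that the missense change prevents normal accumulation of the tagged protein at stereocilia tips in inner hair cells at this age, leaving it in the cell body. No further control is needed for that statement. Whether the cause is altered folding, transport or anchoring remains open, as does any effect on hearing, but the group can report the localization result as it stands.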